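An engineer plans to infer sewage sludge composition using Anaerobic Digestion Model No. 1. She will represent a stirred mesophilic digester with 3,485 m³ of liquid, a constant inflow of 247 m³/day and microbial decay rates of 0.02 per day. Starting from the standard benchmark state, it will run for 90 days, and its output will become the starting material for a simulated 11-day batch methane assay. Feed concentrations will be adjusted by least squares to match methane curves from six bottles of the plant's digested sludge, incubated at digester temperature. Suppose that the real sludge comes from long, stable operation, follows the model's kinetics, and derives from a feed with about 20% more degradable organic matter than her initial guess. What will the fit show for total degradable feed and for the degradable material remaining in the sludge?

I first check whether the benchmark starting state survives into the bottles. Retention time is 3,485/247, or about 14 days, so 90 days gives 6.4 turnovers and leaves roughly 0.2% of the original material. Slow decay doesn't prolong that memory, because biomass also washes out. The simulated sludge should be close to steady state.

Next I follow the feed. Most degradable matter leaves as digester gas and never reaches the bottles. What arrives is residual substrate, giving early methane, and biomass, about a fifth of which decays over 11 days and supplies the tail. With matching kinetics, particulate residues and biomass both scale nearly in proportion to loading, so the extra feed remains visible. Soluble intermediates scale less simply, since retention time and inhibition largely set them.

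Could feed components substitute for one another? They can, particularly carbohydrate, protein and lipid, but their overall biomass yields are broadly similar. Plausible swaps should blur the total by roughly 5–10%, while leaving its breakdown poorly determined.

I expect fitted total degradable feed about 20% above her guess. The degradable material remaining should be close to the real sludge's value, rising by a similar or somewhat smaller proportion, and is the more directly constrained quantity.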